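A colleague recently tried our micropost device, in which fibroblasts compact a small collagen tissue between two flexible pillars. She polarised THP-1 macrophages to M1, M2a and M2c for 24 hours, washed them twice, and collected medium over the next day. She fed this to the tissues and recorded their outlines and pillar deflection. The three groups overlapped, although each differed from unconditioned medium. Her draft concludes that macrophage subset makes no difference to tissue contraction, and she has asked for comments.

Repeat the comparison with mixtures that reproduce the first 24 hours of secretion without the polarising agents, and validate them by adding the agents back. The washes probably removed the brief M1 pulse of TNF-α, IL-1β and IL-18. Continued release of IL-8, MCP-1 and TGF-β could leave every medium active but much the same. Pillars cannot report a signal that never reached the tissue. Simply switching to the earlier medium would introduce the direct effect of LPS/IFN-γ.

Start with three or more independent macrophage preparations. Save the medium at 24 hours and again after a further agent-free day, clearing each by centrifugation and storing it at −80°C. Quantify the six factors above, IL-12 and the polarising cytokines in both, with IL-6 as an option. Should the subset signatures survive the wash, the existing design may stand.

If they do not, supplement fresh medium with recombinant factors at each subset's average early levels. Separately, leave each set of polarising agents in medium in the incubator for 24 hours without cells. Assign polymerised tissues to unconditioned medium, real early medium, agents only, mixture only, or mixture with agents. Hold serum constant across compared groups, and try the mixtures at both 2.5% and 10%. The lower level is less likely to hide an effect.

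Image at baseline and after one, two and three days. Express compaction as 100 × (1 − area/initial area), and obtain force by multiplying deflection by pillar stiffness.

The deciding check is whether mixture with agents tracks real early medium. A gap points to an absent component or a wrong active dose. With agreement, the mixtures alone can be compared, while the agents-only group shows what carryover could explain.

Support for this approach is narrow, so it needs that check on this device. The revised draft should also acknowledge that vesicles, lipids, unmeasured proteins and feedback between the cells are not represented.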